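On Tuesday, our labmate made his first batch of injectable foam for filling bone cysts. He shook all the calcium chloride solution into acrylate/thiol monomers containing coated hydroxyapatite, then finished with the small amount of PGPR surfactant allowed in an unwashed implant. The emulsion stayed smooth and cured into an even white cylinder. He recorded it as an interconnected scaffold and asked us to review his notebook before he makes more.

A smooth emulsion can still cure with closed pores when so little surfactant goes in last. Next time, he should shake in two of three water portions, add the PGPR diluted with an equal mass of the recipe's thiol, and then shake in the remainder. Putting PGPR first is no solution, as the emulsion may never stabilize. He should keep shaking, since centrifugal mixing can fail with particles. Because success varies from lab to lab, he should compare all three orders at one dose, checking for pore windows by electron microscopy.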